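To decide whether a mutation harms a cullin, biochemists check that this scaffold binds its partners and receives its activating modification. A mutant can pass while its complex fails to get a target protein destroyed, probably partly through weaker capture. Checking prerequisites flatters any system whose defect lies beyond them.

**Worked case**

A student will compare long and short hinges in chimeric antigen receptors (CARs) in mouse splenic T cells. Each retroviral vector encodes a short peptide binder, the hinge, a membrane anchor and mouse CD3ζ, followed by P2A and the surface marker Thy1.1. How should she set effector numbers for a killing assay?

Her most convenient measure reports only a prerequisite, and will stay high if something subsequently goes wrong. Thy1.1 is the counterpart of cullin assembly, while receptor accumulation is the untested step. She might overestimate her effectors in one arm and attribute the deficit to hinge length. Unlike in the cullin case, measuring final function will not resolve this, since absent receptors and ineffective receptors both kill poorly.

In human T cells, a P2A-linked marker can conceal near-total loss of CAR protein in just one of two related designs. The cause is unexplained, so in mouse cells it is a possibility to check. Lacking an easy binder stain, she should first blot both cultures and untransduced cells with an antibody recognising cytoplasmic mouse CD3ζ. She should divide each unsaturated CAR band by its loading control and its Thy1.1-positive fraction. Only if these values roughly agree should she equalize the fractions with untransduced cells and count effectors by Thy1.1.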